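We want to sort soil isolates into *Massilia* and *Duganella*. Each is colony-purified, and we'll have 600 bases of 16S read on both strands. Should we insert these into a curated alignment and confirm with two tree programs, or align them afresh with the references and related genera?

Base-calling errors would be most people's concern, but reading both strands covers that. What catches my attention is confirmation by methods that inherit the same starting point, and hence its mistakes. In engineered mice, blots and sequencing can both overlook a retained normal gene copy, since the other chromosome contributes normal sequence to both.

Your programs would inherit one alignment, and could confidently agree on the wrong genus. I can only suspect this for your group, but curated alignments can mislead among close relatives: the freshwater tribe Lhab-A2 appears to mix *Limnohabitans* with *Polaromonas* relatives.

I'd align afresh. Include near-full-length cultured references from every neighbouring genus, such as *Janthinobacterium*, remove the gaps, and run MAFFT on references and isolates together. Compare with the original alignment's tree, then trim everything to your 600 bases and repeat. Name only isolates whose realigned placement holds at both lengths.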